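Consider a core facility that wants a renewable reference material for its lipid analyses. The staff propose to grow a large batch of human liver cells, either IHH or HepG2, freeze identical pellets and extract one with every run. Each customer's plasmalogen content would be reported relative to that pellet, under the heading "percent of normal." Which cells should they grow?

A cell's ability to make plasmalogens depends on getting alkyl-DHAP synthase inside its peroxisomes. That takes the PTS2 receptor, PEX7, which IHH cells can be missing even while their catalase is punctate and their β-oxidation normal. Such cells are poor in plasmalogens and in phytanic acid α-oxidation. The evidence covers only one stock of IHH-A5, so the facility's own could be fine.

You might vote for HepG2, since it imports PTS2 proteins. Yet HepG2 cells can be nearly devoid of plasmalogens too. Divide by a number that small, and a badly depleted sample looks respectable.

Here is the order of work. First, stain both lines for thiolase and catalase. Where thiolase alone is diffuse, PTS2 import has failed, and that stock is out. Second, and this matters most, measure plasmalogens in every remaining candidate beside control primary skin fibroblasts, using the same extraction and normalization. Good staining never excuses you from this step.

For the pellet that will define the word "normal," the facility should grow the control fibroblasts.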